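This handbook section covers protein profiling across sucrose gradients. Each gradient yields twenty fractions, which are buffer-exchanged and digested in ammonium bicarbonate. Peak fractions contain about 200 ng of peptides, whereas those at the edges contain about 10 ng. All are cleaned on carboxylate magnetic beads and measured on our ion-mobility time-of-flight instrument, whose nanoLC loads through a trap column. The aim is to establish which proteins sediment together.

A hurried profile could show proteins as absent from dilute fractions when their peptides were lost during clean-up. Protect every fraction with polyethylene glycol (PEG).

1. Dissolve equal parts PEG 200, 400, 600, 3000, 4000 and 8000 in water to 2% total. Single sizes are unproven.
2. Before adding beads, mix 0.75 µL into 14.25 µL digest. This step matters most, because 0.1% PEG can more than cancel the losses.
3. Do not substitute SDS. Rich fractions may tolerate several percent, but 1% costs a 10 ng fraction most of its identifications.
4. Add 6 µL washed beads (50 µg/µL, 1:1 hydrophilic to hydrophobic) and 399 µL acetonitrile to drive binding. Mix, wait 5 minutes, magnetize for 2 and remove the liquid.
5. Rinse away contaminants with two 500 µL acetonitrile washes, then release peptides with two 54 µL portions of 2% acetonitrile.
6. Pellet stray beads at 20,000 × g for 10 minutes. Concentrate and acidify the supernatant, including 0.001% PEG 20,000 to limit adsorption in the vial.

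The best dose is uncertain, so validate 0, 0.01 and 0.1% in triplicate against unprocessed clean digest before committing a gradient.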